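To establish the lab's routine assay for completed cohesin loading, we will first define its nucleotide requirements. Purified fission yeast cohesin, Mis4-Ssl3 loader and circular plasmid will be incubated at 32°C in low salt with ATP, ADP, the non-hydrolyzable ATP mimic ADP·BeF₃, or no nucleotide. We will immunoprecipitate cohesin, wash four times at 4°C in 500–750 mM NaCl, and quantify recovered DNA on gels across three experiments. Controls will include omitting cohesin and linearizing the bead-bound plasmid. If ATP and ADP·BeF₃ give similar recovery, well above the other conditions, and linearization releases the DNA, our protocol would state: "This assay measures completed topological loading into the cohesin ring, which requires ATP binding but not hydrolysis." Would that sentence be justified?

If ATP binding alone completes loading, I expect ATP and ADP·BeF₃ both to give salt-resistant plasmid recovery, with little from ADP or no nucleotide, and release on linearization. That matches the hoped-for result. Now I need to know whether I could get the same pattern if completion actually required hydrolysis.

DNA sticking to beads is covered by omitting cohesin. Ordinary electrostatic binding should be largely removed by 500–750 mM NaCl, and wouldn't depend much on circularity. Contaminating ATP in the ADP would show up in the ADP-only reaction. None of those reproduces the pattern.

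A trapped intermediate is harder to dismiss. Nucleotide binding engages the SMC heads, and Mis4 clamps DNA on top of them. Head engagement and loader contacts create enclosed compartments, so DNA can be encircled there without having reached its final position within the SMC-kleisin ring. With ATP, that state is transient. ADP·BeF₃ can hold the heads shut, and the complex would form in low salt before ever meeting the washes.

Would washing remove it? High salt should weaken the clamp's grip on DNA, but it needn't separate heads locked around a tightly bound analog, particularly at 4°C. I don't know that this intermediate survives, but nothing in the design shows that it doesn't. If it does, a circular plasmid stays threaded and a linearized one slides out. Linearization therefore shows that DNA was enclosed by protein, without identifying the enclosure.

Similar recovery doesn't resolve this either, since equal amounts of DNA could be held in different states. ATP could yield fully loaded cohesin and the analog a stalled intermediate, with every listed control behaving perfectly. That would undermine both the claim about hydrolysis and the claim that the routine assay counts only completed loading.

Separating those readings would take evidence that DNA stays inside the ring without help from engaged heads or loader, such as retention after covalently closing the three ring interfaces and denaturing. The planned experiment supplies no such evidence, so the sentence would not be justified. If the results come out as hoped, I would write: "This assay measures salt-resistant, circularity-dependent DNA retention by cohesin, supported by ATP or ADP·BeF₃. It does not establish whether the analog-bound complex has completed loading."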